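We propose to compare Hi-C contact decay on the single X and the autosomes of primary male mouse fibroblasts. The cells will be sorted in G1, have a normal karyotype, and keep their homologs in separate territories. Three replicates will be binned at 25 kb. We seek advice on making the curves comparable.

Review: Setting one copy against two raises the question of whether a missing partner changes the behaviour of the one left. In flies, it appears to. Simulations predict shallower decay after unpairing, even with chromatin states unchanged, probably because the lone fibre bends more freely. Pairing therefore needs its own control there.

That effect requires homologs that normally lie together. Yours live apart, so each autosome already folds as unaccompanied as the X does, and ordinary depth matching will serve. Downsample raw cis counts to equal coverage, and balance each chromosome separately, excluding the first two diagonals. Then fit log median contact against log separation, starting with 50–375 kb, and compare slopes across replicates.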